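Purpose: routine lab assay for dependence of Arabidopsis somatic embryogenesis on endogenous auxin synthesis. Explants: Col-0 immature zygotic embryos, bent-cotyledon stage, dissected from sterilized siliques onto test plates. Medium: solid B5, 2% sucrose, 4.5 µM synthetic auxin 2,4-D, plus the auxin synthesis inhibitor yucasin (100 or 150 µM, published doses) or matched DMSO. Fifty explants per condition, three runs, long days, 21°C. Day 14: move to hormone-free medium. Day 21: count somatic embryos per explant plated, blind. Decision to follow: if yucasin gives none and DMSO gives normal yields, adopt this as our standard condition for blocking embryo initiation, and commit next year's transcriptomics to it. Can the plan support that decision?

Let's see what could give you an empty plate. DMSO can stress tissue, but it's matched, and normal control yields would settle that. The 2,4-D supplies auxin activity and might mask a need for synthesis, but that would give you embryos despite yucasin, so it can't explain a zero. And with fifty explants, three runs and blind counting, chance and scoring bias won't explain one either.

Then there's yucasin itself. It inhibits the YUCCA enzymes, but the auxin they help make also supports ordinary embryo growth, and at 100 to 150 µM the compound could have other targets. You're putting freshly dissected, immature embryos straight onto it for two weeks, alongside 2,4-D, which is a stress in its own right. Could they simply die or arrest? Published doses don't establish that these explants tolerate that combination, and the DMSO plates can't tell us.

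Would the count reveal it? You're scoring embryos per explant plated, so a dead explant gets the same zero as a healthy, callusing one that can't initiate embryos. The week on hormone-free medium doesn't separate them, since dead tissue won't recover and living tissue has lost its inducing signal. Embryos that started and then stalled while tiny could also score zero.

That matters for the transcriptomics, because you could spend a year profiling dying tissue and reading it as blocked initiation. I don't know that yucasin will do this, but your hoped-for result would look the same if it did.

So the plan can't yet support the decision, and I'd add two things to those three runs. First, examine sibling explants around days 7 and 14 for growth, viability staining and early embryonic protrusions. Second, include a yucasin plus IAA arm, refreshing the IAA because it degrades in light. Rescue would tie the block to auxin shortage, though failure would be ambiguous because added auxin may not recreate local gradients. Commit next year's work only to a dose where the explants stay alive and growing, initiate no embryos, and regain some with IAA.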